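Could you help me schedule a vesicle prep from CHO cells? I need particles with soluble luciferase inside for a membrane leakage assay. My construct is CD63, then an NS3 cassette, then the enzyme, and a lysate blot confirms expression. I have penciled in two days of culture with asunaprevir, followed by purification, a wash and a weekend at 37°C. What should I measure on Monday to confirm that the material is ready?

Drop both the asunaprevir and the weekend incubation. Enzyme packaged under the inhibitor is likely to remain membrane-bound despite washing and warming, so it would stay behind even when a vesicle leaks. Without the drug, cutting seems slow enough to permit sorting and still give release before isolation.

Collect serum-free medium at 48 hours. Keep it at 4°C through differential centrifugation, iodixanol flotation and a PBS wash, then use the vesicles or freeze them at −80°C. Alongside, grow one small culture with 3 µM asunaprevir as a fusion marker and another expressing unanchored luciferase to measure passive loading.

Blot cells and vesicles for luciferase, because light output cannot distinguish the two forms. Divide the free band by the sum of the free and fusion bands, and also calculate free signal per particle. Confirm that proteinase K destroys the free band only with detergent.

This advice rests on Cre blots from 293 cells. Check that it carries over by comparing your two fusion cultures and blotting warmed aliquots at 0, 24 and 72 hours.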